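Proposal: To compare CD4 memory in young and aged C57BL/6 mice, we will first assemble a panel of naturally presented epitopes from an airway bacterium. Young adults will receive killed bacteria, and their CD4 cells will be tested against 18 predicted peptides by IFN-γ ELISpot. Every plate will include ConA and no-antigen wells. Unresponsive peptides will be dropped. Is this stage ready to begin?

Review: Dead cells or failed plates would be the standard objection, but ConA will expose those. My concern is the decision to exclude individual parts using a response raised against the whole. Immunity to a complex antigen is probably spread thinly, leaving many true targets with too few responders to count. Here the bacterium offers far more epitopes than your 18, so the panel may come out short or empty, with presented peptides labelled irrelevant. Nobody can say how many you would lose, but even an epitope recognised after mucosal colonization can fail this test.

Please reverse the design. Expand the cells by peptide immunization, then ask whether they recognise whole killed bacteria processed by splenocytes. Prime two pools of nine, using 100 µg of each peptide and 25 µg LPS in incomplete Freund's adjuvant, and include adjuvant-only animals. At day 12, recall separately with subpools of three and with titrated bacteria. Resolve promising subpools in fresh mice, because a bacterial response does not identify the peptide responsible. Admit an epitope to the panel only when peptide and bacterial responses, less background, both exceed the controls.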